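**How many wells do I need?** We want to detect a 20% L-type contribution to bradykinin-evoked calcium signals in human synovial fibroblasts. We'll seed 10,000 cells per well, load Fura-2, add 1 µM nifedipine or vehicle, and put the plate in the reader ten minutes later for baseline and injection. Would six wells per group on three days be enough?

Before counting wells, look at how the contribution is defined: it is whatever disappears under one compound. If that compound changes another input to the signal, replication only makes the wrong attribution more precise. Petal researchers face a similar ambiguity when repeated iodide doses, meant to remove hydrogen peroxide, also raise the superoxide signal for reasons nobody knows.

Your unmeasured change would occur during those ten minutes. A calcium rise then could lift the baseline or spend stored calcium, producing your 20% without any channel block.

Nifedipine can cause such a rise at 1 µM in lung fibroblasts. In synovial cells I can only suspect it, so run a pilot. First see whether 50 mM KCl, replacing NaCl, evokes entry in bradykinin-responsive cells. If not, there is probably no L-type contribution to measure. If so, read fresh wells for two minutes, inject nifedipine or vehicle, and read for ten more before bradykinin. A drug-specific rise calls for an unrelated blocker, also tried alone. Once you have a silent blocker, calculate replicate numbers from the variability you see with it.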